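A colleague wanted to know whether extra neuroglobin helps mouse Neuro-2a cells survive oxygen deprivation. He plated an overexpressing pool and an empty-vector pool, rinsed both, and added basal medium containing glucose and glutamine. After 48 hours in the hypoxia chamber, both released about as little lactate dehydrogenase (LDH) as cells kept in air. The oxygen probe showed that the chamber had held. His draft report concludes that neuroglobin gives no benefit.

The conclusion does not follow, because the empty-vector cells had no injury to be rescued from. The first suspect is the switch to medium without serum. Serum stimulates protein synthesis, which consumes much of a growing cell's ATP. Once it is withdrawn, neuroblastoma cells may lower their spending enough to live on glycolysis, and hypoxic damage can largely vanish.

This behaviour is known from one human line, and the explanation rests on inhibitor work. Other cells give mixed results, with serum withdrawal worsening hypoxic death in some glioma and lung cancer lines. He therefore needs to test it in his mouse cells as part of the repeat.

1. Grow both pools without any starvation period, and keep them subconfluent.
2. Make fresh growth medium with the full 10% fetal calf serum and normal supplements. A reduced amount may not suffice. Deoxygenate it for about 15 hours under 95% N₂/5% CO₂.
3. Exchange the medium just before the plates enter the chamber, allowing 500 µL per well of a 24-well plate.
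4. Start with empty-vector cells, crossing serum or no serum with hypoxia or normoxia. Sample at 24, 48 and 72 hours, then compare the pools under conditions that cause definite but partial injury.
5. Read cell-free medium as the blank, which accounts for the LDH in serum. Lyse separate wells with Triton for each pool and condition, since cell numbers will differ. Report 100 × (sample − blank)/(maximum − blank).
6. Run 5 µg/mL cycloheximide as a protection control, and check ATP per unit protein near 12 hours. A negative caspase-3 result would not exclude injury.

Should the neuroglobin pool then fare better, he should compare protein synthesis between the pools. Anything that slows translation is likely to protect here, including a side effect of overexpression.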